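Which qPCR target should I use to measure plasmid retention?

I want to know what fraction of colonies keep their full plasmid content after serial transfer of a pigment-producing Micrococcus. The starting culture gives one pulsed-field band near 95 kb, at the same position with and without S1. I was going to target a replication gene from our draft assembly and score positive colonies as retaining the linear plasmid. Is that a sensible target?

A single assay could score colonies as intact when they have lost a plasmid. Your band sets a lower limit of one. A second, circular plasmid of about 95 kb could be held in the well without S1 and overlap the first after treatment. Its replication gene may be too different for your primers to detect.

Define the starting inventory before passaging. Follow up every contig that will not join the chromosome or known plasmid, and verify candidate circles with outward PCR and junction sequencing. Then hybridize replicon-specific probes, checked for cross-reaction, to both lanes with the wells included. One probe staying at the band while another switches from well to band shows that you have two plasmids to follow.

Before calling either linear, cut it once, far from its presumed ends, because circles sometimes band untreated too. A circle gives one fragment of its whole length. A linear plasmid gives two shorter ones, though a probe may reveal only one.

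Now design one qPCR assay per validated plasmid, plus a chromosomal control. Score full retention only when every target is present.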